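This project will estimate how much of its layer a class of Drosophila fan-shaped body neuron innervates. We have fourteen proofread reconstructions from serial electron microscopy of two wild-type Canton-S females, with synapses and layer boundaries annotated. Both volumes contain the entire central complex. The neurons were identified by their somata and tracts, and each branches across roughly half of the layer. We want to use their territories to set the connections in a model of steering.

Analysis plan. We first considered whether the short arbors could be a product of how the cells were labeled. That concern arises when every example comes from one genetic driver line, because a driver can apparently truncate the neurons that express it. Repetition within the line then repeats the error, and an independent source is needed. Our neurons were reconstructed in wild-type flies that carry no driver, so that cause is absent. We will treat the proofread arbors as normal anatomy and will not add comparisons between driver lines.

For each neuron, we will divide arbor width by layer width, measuring both along the curve of the layer. We will locate the endpoints against the annotated boundaries and report every value, along with the median and range for each animal. The sample will be described as fourteen cells from two flies.

The steering model will use the measured partial territories, with connections weighted by annotated synapse counts. We will not run a full-layer alternative, because nothing in these data calls for one.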